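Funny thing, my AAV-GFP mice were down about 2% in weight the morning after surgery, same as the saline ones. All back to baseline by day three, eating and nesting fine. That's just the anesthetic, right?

Yes, that's almost certainly the anesthetic and surgery, with a little less eating and drinking overnight. A 2% dip is about half a gram in a 25 g mouse, within normal daily variation, and the matching dip in the saline group gives you no reason to suspect the vector.

Carry on with your usual postoperative checks, and weigh at the same time of day to keep the numbers comparable.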